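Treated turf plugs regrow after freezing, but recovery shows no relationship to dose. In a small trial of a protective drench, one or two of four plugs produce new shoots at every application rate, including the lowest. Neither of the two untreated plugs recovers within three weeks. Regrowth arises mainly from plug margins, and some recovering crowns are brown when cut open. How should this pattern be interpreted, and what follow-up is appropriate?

Protection has not been shown. If the drench did nothing and a third of all plugs recovered, both controls would still die nearly half the time. Marginal shoots and brown crowns suggest escape by lateral buds, rhizomes or stolons, or uneven freezing, although a benefit that plateaus at the lowest rate remains possible.

1. Trace the new shoots to their origin, excluding seedlings, and check whether that tissue is firm and white.
2. Find a temperature killing about 70 to 80% of untreated plugs in your freezer. Repeat with equal groups, including a carrier-only control and two lower rates. With controls surviving, 10 to 12 plugs each detects only very large effects, so cut rates before replicates.
3. Equalise moisture, randomise positions, seed with ice, and log central and marginal crown temperatures.
4. Score crown survival and marginal regrowth separately for six weeks.

If results remain ambiguous, compare LT50 values at one rate.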